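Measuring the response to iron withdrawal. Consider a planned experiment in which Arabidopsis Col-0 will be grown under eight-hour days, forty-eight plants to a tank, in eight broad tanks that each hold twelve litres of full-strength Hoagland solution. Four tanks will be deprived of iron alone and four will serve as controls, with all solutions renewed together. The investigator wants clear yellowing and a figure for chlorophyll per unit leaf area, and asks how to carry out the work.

Iron-starved Arabidopsis yellows poorly when many plants share a small volume, or when manganese and zinc are both diluted. Strong symptoms call for 100–400 ml of solution per plant and the full supply of those two metals. Here, twelve litres divided among forty-eight plants gives 250 ml each, and only iron is being removed. The design is sound as it stands, and the ordinary procedure applies.

1. Establish the plants for three weeks in Hoagland solution containing 25 µM Fe(III)-EDTA. Maintain 23°C and a light intensity of 200 µmol/m²/s during the eight-hour day.

2. Change four tanks to the iron-free solution, and give the other four fresh complete solution at the same time. Manganese, zinc and sulphate remain as in the standard recipe.

3. Continue for ten days, following the common renewal schedule.

4. For each sample, collect five discs measuring 0.35 cm across from the youngest leaves. Iron moves poorly out of older tissue, so new growth shows the deficiency best.

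5. Place the discs in 1 ml of pure acetone and shake them in a capped tube in darkness. The cap limits evaporation, and darkness protects the extracted pigment.

6. Read the extract against an acetone blank at 661.6 and 644.8 nm, using a glass or quartz cuvette. With A denoting absorbance, total chlorophyll in µg/ml equals 7.05 × A661.6 + 18.09 × A644.8.

7. Multiply that concentration by the extract volume and divide by the leaf area sampled. For 1 ml and five discs of this size, dividing by 0.481 gives the result in µg/cm².

The tank is the unit of replication. The investigator should plant all forty-eight positions as intended, average the samples within each tank, and compare the four starved means with the four control means.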